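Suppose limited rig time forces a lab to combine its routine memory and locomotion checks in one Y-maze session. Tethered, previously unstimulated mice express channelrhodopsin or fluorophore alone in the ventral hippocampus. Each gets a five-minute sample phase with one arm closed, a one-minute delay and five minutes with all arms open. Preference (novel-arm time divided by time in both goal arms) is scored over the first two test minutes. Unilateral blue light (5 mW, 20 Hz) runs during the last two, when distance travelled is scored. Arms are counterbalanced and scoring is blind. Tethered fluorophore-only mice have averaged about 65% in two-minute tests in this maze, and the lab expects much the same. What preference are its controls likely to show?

The 65% figure came from tethered fluorophore-only mice tested for two minutes in this maze, so it should carry over unless the combined session changes something the animals experience before or during the scored period.

The most obvious candidate is the light. Even without channelrhodopsin, blue light can be seen or can slightly warm tissue, and either could alter exploration. But preference is scored from minute zero to minute two, and the light does not start until minute three. It cannot affect behaviour that has already been recorded. The mice are also previously unstimulated and receive no light during the sample phase or delay, so there is no earlier exposure to carry over.

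The longer test is the next possibility. Novel-arm preference tends to fade as the arm becomes familiar, so an average over all five minutes could well sit closer to 50%. Your score, however, uses only the first two, matching the earlier tests. A mouse has no way of knowing that it will be left in for another three minutes, so that opening period is equivalent to a test that ends at two.

The tether could restrict movement or bias turning, but the earlier controls were tethered too, so its effect is already included in the benchmark. Counterbalancing deals with fixed arm preferences, and blind scoring deals with observer expectations. A five-minute sample followed by a one-minute delay also places only a modest demand on memory, giving no reason to expect control mice to fall to the 50% chance level.

Combining the checks does mean that distance is measured in a maze the mice have already explored, when they may be moving less. That bears on the locomotion values, but it cannot reach back to the preference score.

You should therefore expect the controls to show about 65% novel-arm preference, with ordinary sampling variation between cohorts, and the lab can run the combined session as planned.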